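When does a negative result mean that nothing happened?

Embryologists map retinoic acid signalling by staining for a gene that it switches on. In the late chick tailbud, the customary gene barely stains although signalling is active. A different target gene reveals it, possibly because different receptors control the two.

Parasitologists screen drugs against Theileria by watching whether the white blood cells it inhabits stop multiplying. Some compounds reduce the parasite while those cells carry on, perhaps sustained by the survivors. Both tests insist on a consequence that real activity need not have.

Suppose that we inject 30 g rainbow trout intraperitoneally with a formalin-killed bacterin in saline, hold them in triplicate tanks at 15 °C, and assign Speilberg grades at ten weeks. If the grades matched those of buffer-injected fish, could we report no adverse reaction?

Our endpoint likewise rests on one consequence, and will miss reactions that take another course. Adhesions are our customary gene or halted host cell. Pigment counts only at grades 5–6, yet plain bacterin produces it in trout without adhesions. Matching low grades would show minimal adhesions, and any wider claim could overstate safety. Proceed as follows.

1. Sample vaccinated, buffer-injected and uninjected fish at three and ten weeks.
2. Record distension before opening and fluid afterwards, since the scores capture neither.
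3. Grade pigmentation and adhesions separately as 0 (none), 1 (single), 2 (moderate) or 3 (extensive).
4. Fix the injection site with its fat, anterior kidney, spleen, liver and heart, however normal they look.
5. Stain with martius scarlet blue and compare red fibrin deposits with those in same-day controls, which can also have them.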